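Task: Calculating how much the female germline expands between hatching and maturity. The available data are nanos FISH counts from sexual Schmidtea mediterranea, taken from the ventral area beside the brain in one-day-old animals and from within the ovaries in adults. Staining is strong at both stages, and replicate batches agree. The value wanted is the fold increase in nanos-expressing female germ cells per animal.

Likely error: Direct division understates expansion about 2.5-fold, because most hatchling cells counted there lack piwi-1 and are probably somatic.

Remedy: Costain age-matched hatchlings and use cells with both nanos and piwi-1 around one nucleus as the baseline. Avoid a klf4l baseline, which captures only slightly more than half of them. Without new staining, report adult count / (0.4 × hatchling count) as an estimate. Support for 0.4 is limited, so verify it by costaining when possible. Leave the adult ovary counts unscaled.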